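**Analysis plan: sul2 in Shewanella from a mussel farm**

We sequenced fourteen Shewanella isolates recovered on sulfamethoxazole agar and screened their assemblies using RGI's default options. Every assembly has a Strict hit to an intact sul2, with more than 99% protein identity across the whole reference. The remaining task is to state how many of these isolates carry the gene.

A hasty count restricted to Perfect hits would wrongly discard fourteen convincing matches. We will accept the Strict calls as usual and report that all fourteen isolates carry sul2, citing the RGI and CARD versions.

Default output undercounts carriers when a close variant misses the bitscore cutoff and is concealed as Loose. An isolate without a hit would therefore need its Loose matches reviewed for identity and coverage, plus a second search tool. Here, every isolate already has a complete, nearly identical match that passed, so no rerun is needed.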